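A worm that resists frozen microsporidian spores is easily declared immune to the parasite. Yet fresh spores may infect it. Storage probably weakens spores, through freezing or age, enough to fail in difficult hosts while succeeding in the usual control.

Yeast membranes mislead similarly. Frozen storage lowers the activity of their proton pump, while other enzymes keep supplying a signal. In both cases, something sturdy conceals the loss of something delicate.

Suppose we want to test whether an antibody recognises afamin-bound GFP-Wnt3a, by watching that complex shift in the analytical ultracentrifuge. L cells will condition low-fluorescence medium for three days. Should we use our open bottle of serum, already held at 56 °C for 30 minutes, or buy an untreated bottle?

One bottle has had a temperature treatment, and such treatments can remove one function while sparing the obvious ones. Here growth and fluorescence would reassure us, as the control worm does, while the antibody's target dwindled. A useful antibody could be rejected.

Buy the untreated serum. Heating at 56 °C reduces the Wnt3a–afamin complex, probably by damaging afamin, leaving a weak 7 S peak and mostly high-molecular-weight Wnt3a. Those assemblies appear active and dissociable by Wnt-binding proteins, and even untreated serum leaves about half the signal in them. Before adding antibody, check by area that the 7 S peak holds roughly a third.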